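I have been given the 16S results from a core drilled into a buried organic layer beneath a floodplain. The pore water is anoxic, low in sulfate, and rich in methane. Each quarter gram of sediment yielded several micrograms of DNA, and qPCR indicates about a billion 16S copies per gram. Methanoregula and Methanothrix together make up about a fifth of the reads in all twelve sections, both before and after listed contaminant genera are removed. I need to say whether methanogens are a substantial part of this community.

Is there any reason to doubt the plain reading? I would hesitate if these were nearly barren rock chips. When template is scarce, DNA introduced during handling can supply much of a library. It can include methanogens, which contaminant lists overlook because they were built mostly from bacterial work. In that setting, even matching chemistry would not persuade me without sequenced blanks capable of detecting archaea.

But this sediment has about a billion 16S copies per gram, and the extractions gave micrograms of DNA. Trace background could not plausibly contribute a fifth of the reads against that much template in every section. The share is also about the same before filtering, so deleting other genera has not inflated it. These are abundant taxa in high-biomass material, and my conclusion does not depend on any rare variant.

I will go ahead with our usual analysis, plotting both genera by depth beside the methane and sulfate profiles. My summary will say that methanogens are a substantial part of the community, accounting for about 20% of reads, in agreement with the pore water chemistry.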